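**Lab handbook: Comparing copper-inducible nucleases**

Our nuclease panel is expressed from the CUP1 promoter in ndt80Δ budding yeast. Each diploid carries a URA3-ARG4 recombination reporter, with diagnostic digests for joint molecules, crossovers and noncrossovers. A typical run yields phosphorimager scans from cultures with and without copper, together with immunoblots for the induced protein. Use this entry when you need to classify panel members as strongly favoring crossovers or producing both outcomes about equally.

Shut off new double-strand breaks after junctions have accumulated, and add copper only when background products have stopped rising. Arrest alone leaves breakage running, whichever promoter or reporter you use. A nuclease probably cuts some of the resulting young intermediates before they can become noncrossovers. The copper-free control then overstates the background, and subtracting it can put an unbiased enzyme in the crossover-specific class.

1. **Introduce REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1.** These let rapamycin remove a protein required for breakage from the nucleus. Keep Sgs1 intact, because crossover-designated junctions need it to form efficiently.

2. **Sporulate until Zip1 staining shows about 80–85% full synapsis.** This usually takes seven hours and builds the junction pool. Check for nuclease expression beforehand, because CUP1 can leak.

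3. **Divide the culture between 1 µg/mL rapamycin and vehicle.** The vehicle arm reveals ongoing noncrossover production.

4. **Wait for the plateau.** Breaks need about an hour to approach background, but establish the interval for this reporter in a pilot. Junctions, crossovers and noncrossovers must all level off with rapamycin alone. Otherwise, check depletion and postpone copper, because the calculation depends on a still background.

5. **Take a baseline sample, then split each arm with and without copper.** Use the dose validated for your construct and collect for about four hours. The rapamycin-only flask verifies that the plateau holds.

6. **Quantify junctions and products.** Crosslink junction samples with psoralen to preserve them, and express products as percentages of lane signal to correct for loading. Confirm on two-dimensional gels that interhomolog double junctions predominate and are consumed.

7. **Calculate within the rapamycin-plus-copper flask.** Divide (final − baseline crossovers) by (final − baseline noncrossovers), which excludes products made earlier. Values near one indicate unbiased resolution, and much higher values indicate crossover bias.

Repeat with independent cultures, and do not rank enzymes on small differences. The classification applies to accumulated junctions at this reporter.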